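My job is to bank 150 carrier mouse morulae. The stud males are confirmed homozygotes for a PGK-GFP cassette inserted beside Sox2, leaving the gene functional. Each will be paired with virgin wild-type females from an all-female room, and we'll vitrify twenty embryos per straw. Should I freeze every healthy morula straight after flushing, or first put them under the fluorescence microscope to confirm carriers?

Stray paternity would be the obvious worry, but these females will have met no other male.

What catches my eye is a marker lodged by a gene that starts late. Inserts can follow their neighbour's timing, probably through local enhancers or chromatin. PGK reporters show at about eight cells in Pou5f1, yet only in blastocysts in Sox2, so these morulae may well be dark. With a heterozygous father, I'd need that host timing to choose a sorting day.

But a delay can only mislead me if I depend on colour to tell genotypes apart. A homozygous father gives the cassette to every embryo, whenever it lights up. Screening would add handling and no information. I'll select on morphology, vitrify straight away, and label all the straws as heterozygous carriers.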